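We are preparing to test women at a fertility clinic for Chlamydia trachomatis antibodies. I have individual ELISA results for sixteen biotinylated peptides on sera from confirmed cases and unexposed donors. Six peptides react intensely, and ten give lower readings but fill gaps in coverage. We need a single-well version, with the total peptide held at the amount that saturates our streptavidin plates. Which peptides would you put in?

Most people would pool all sixteen, but their separate coverage is unlikely to survive. Even with surplus antigen, mixing generally lowers a woman's signal below her strongest individual result, probably by leaving antibodies attached through one arm. Intense responses usually stay positive, while lesser ones can disappear.

Use your six strongest, each at one sixth of the total. Set this mixture's cutoff with unexposed donors, then compare it against separate wells using identical sera, since even small mixtures perform differently between labs. Add another peptide only if detections rise at unchanged specificity.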